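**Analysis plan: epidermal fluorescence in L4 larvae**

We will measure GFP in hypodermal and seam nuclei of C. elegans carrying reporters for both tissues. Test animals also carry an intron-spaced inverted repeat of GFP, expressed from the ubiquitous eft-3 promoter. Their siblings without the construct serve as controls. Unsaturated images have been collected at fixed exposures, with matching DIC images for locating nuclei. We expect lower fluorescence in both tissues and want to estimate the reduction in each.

Expecting loss in both tissues can mislead when only one makes the hairpin. With hypodermal dpy-7syn1, for example, the seam can stay bright despite working systemic RNAi, although reports on spread conflict and each such line needs checking with reporters.

Here eft-3 drives expression in both tissues, so neither depends on RNA arriving from its neighbor. We will therefore analyze both as directly targeted. For each tissue, we will average background-subtracted nuclear intensity per animal and calculate knockdown as 1 − (carrier mean / control mean), bootstrapping animals for confidence intervals.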